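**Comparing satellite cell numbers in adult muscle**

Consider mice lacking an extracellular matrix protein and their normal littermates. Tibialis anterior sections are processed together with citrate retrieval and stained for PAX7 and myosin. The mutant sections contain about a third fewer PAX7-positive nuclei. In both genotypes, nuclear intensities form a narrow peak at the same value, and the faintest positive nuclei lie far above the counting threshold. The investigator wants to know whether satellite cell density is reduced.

Counts can mislead when a mutation lowers the amount of marker in each cell, as deleting an upstream regulator may do. Cells then slip below detection even though littermates stain well. Here, however, mutant nuclei are as bright as control nuclei, and none trail toward the threshold, so the standard stain is adequate. Count with one threshold, divide by myosin-positive area, and average the sections from each mouse. Compare genotypes with the animal as the unit, and read a consistent decrease as a lower density of satellite cells.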